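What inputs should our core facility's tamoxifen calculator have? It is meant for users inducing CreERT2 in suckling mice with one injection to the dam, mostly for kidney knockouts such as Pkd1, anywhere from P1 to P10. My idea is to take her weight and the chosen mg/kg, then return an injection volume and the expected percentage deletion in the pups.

Scaling by maternal weight gives the volume, but cannot predict deletion across pup ages. Measured kidney Pkd1 deletion sinks from roughly 20–30% at P1–P2 to about 1% at P8–P10, conceivably through changes in Cre activity or locus access. Require target-locus measurements for each line, tissue and induction day, sensitive to 1% or less beyond week one. Ask for calibrated recombined-junction confirmation at every age, as inside/outside ratios mistake surviving excised circles for intact alleles. Default kidney users to P1–P2, and display percentages only for measured combinations.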